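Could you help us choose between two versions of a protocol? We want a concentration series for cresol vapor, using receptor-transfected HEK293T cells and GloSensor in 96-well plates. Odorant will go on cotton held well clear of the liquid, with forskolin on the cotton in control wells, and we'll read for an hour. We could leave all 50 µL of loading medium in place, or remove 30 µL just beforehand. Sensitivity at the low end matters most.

The usual fear with fuller wells is that liquid from the cotton will reach the cells, but you have clearance, and your nonvolatile forskolin control should expose any leak.

I'd look harder at the fact that your second version changes two things at once. It shortens the stimulus's journey, and it alters the surroundings of whatever receives it. Arguments about faster arrival and less dilution count only the first change, so they can point the wrong way when the receiver is sensitive to its environment.

Your receiver is a sheet of cells that must keep producing light for an hour. The 30 µL you would discard contains reporter substrate, and may also protect against drying and osmotic stress. Nobody has untangled those contributions, but the net result of removal is a smaller signal. Your lowest concentrations could sink into the noise, and you would report too high a detection threshold.

Keep the 50 µL. In this assay, going down to 20 µL leaves only around a third of the peak, shorter diffusion path notwithstanding. Dispense the loading medium accurately, with 4% GloSensor reagent, and take none out after the two hours. Give the plate 20 minutes in the reader with the cotton in place, then stimulate. Use that one volume for every concentration and for the unstimulated wells that you subtract, so that differences in depth can't bend the curve.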